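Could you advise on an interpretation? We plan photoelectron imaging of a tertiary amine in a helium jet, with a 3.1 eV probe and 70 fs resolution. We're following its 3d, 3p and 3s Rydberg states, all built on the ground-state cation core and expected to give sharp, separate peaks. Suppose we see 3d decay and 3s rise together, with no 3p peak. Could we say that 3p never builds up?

You would be treating silence as absence across several forms of a target, so ask whether one lacks something that detection requires. A short PCR assay for viral integration, for instance, overlooks cases whose break falls outside the tested stretch.

The corresponding danger in your field is an intermediate with a deeper hole than its neighbours. It probably ionizes to a higher cation state, and if the probe falls short, a slow step disappears. Your three states, however, share one core and ionize to the same cation state. A probe that detects 3s has energy to spare for the more weakly bound 3p.

So yes, you could say that 3p holds little population, because it drains quickly or is bypassed. Keep your probe and fit the decay and rise as usual.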